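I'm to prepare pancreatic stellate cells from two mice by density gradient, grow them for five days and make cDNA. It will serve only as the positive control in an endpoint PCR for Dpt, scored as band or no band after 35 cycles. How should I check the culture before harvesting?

The obvious choice is to look for lipid droplets and retinoid fluorescence, which means letting a customary trait vouch for identity. Anything else with that trait gets counted too. Listeria typing suffers from this when strains of different serotypes give identical PCR bands. Here the extra cells would be mesothelium from the organ's surface, which can make up a third of a preparation that passes those checks. For profiling, I'd measure Msln and Upk1b and sort on SCA1 if needed.

But I only need some Dpt template, and the stellate cells will supply it. Diluting it by a third costs less than one PCR cycle, and I'm making no claim about purity or expression level. I'll check droplets and retinoid as usual, then extract the RNA.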